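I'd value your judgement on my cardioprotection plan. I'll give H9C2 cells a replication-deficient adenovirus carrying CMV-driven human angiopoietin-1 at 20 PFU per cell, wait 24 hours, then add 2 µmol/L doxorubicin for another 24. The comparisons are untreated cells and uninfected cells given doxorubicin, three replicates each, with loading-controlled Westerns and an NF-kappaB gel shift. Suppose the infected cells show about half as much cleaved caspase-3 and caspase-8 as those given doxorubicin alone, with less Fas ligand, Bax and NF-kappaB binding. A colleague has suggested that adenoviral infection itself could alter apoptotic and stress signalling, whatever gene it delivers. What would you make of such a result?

The infected cells differ from the doxorubicin-only cells in two ways: they have received an adenovirus, and they should be making angiopoietin-1. The design does not formally separate these, so the question is whether the vector alone is likely to halve caspase cleavage.

There are routes by which it could contribute. Viral entry can activate PI3K and Akt, and residual E4 expression can favour survival in some cells. However, a standard replication-deficient vector lacks E1, including the anti-apoptotic E1B genes, and usually lacks E3, whose products interfere with death receptors. Expression of the remaining viral genes should be low at a modest 20 PFU per cell in a rat line, and entry signalling should largely have subsided by the time doxorubicin is added. Vector stress also tends to raise NF-kappaB activity and, at high doses, cell death. That would more readily mask protection than produce this pattern. A small vector effect is plausible, but one accounting for the whole twofold reduction is unlikely.

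Angiopoietin-1 offers a more direct explanation. It promotes survival through Akt, can signal through integrins in muscle cells, and dampens NF-kappaB activity. CMV-driven expression should be established within 24 hours. Lower Fas ligand, caspase-8 cleavage and Bax fit that account, although these linked markers do not independently identify the cause.

The most likely reading is that angiopoietin-1 expression reduces doxorubicin-induced apoptotic signalling in these cells, with both death-receptor and mitochondrial pathways possibly involved. A matched empty or LacZ vector with doxorubicin is worth including to make the attribution firm, and it would be expected to resemble doxorubicin alone. Confirming angiopoietin-1 expression and measuring viability would support a claim of protection, while showing that reduced NF-kappaB activity causes it would require a separate intervention.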